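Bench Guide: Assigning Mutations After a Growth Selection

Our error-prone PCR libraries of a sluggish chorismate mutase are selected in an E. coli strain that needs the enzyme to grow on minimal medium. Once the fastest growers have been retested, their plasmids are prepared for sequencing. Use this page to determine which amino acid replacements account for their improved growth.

1. Sequence four random, unselected clones from the same library alongside the winners. Pick them from rich plates containing only the plasmid's antibiotic. A rare template variant can overrun a library before selection begins, so a clean template read is insufficient.

2. Flag replacements present in both groups as likely passengers. Otherwise different winners can all inherit one neutral change.

3. Sample further before reporting enrichment, because four clones reliably expose only abundant variants.

4. Test shared and winner-specific replacements singly in a verified parent clone, because counts alone cannot establish benefit.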